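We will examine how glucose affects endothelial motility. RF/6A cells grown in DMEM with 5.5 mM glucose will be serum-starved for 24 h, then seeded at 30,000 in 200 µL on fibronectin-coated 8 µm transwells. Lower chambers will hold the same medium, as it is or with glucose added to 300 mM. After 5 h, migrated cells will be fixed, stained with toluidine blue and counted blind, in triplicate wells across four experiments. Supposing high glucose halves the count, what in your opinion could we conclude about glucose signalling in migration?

Let's put the concentration on the board first. DMEM is roughly 320 mOsm/kg, and adding about 295 mM glucose takes it above 600. The transwell assay was built around attractants active at nanomolar levels, where we can assume the test substance leaves the medium physically unchanged. Glucose at this dose nearly doubles its osmolality. For comparison, the usual diabetic model of 25 to 30 mM adds only about 7%.

Would the cells escape because the glucose is underneath? They sit directly on the pores, so they meet it almost immediately, and every cell that crosses enters it. If we assume 600 µL below and 200 µL above, even complete mixing leaves about 225 mM. Nor can uptake rescue them quickly, since glucose transport and metabolism do not readily balance such a load. Water leaves within seconds to minutes, and the cells shrink, reorganise their actin and activate stress pathways. Migration through an 8 µm pore depends on controlled protrusion and volume change, so this stress could easily halve the count by itself. Any glucose signal would be superimposed on it, and glucose transport and phosphorylation are already near saturation at far lower concentrations.

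We also rely on cells remaining attached after they cross. After 24 hours without serum, five hours of severe hypertonicity could injure or detach some, lowering the count further. That is probably secondary to slowed movement, but it pushes in the same direction.

So we could conclude nothing specific about glucose signalling. The likeliest explanation is hyperosmotic inhibition, and I would expect 295 mM added mannitol to reproduce much or all of it. We should instead compare 5.5 mM with 25 to 30 mM D-glucose, alongside osmotically matched mannitol or L-glucose, and check viability and attachment. For motility rather than chemotaxis, we should treat both chambers equally. Only a difference from the osmotic control would implicate glucose itself.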